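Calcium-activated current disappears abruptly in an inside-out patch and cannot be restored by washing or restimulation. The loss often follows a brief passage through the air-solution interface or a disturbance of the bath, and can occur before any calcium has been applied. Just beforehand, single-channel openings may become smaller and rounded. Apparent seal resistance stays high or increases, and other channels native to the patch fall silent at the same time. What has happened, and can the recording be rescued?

The patch has most likely resealed into a vesicle. The membrane edges have fused across the tip, so bath calcium no longer reaches the cytoplasmic face. The extra membrane adds resistance and filtering, which explains the small, rounded openings and the simultaneous loss of native channels. Rundown or desensitization would usually reduce opening frequency while leaving unitary amplitude intact.

It can sometimes be rescued by breaking the outer membrane. I would try these in order:

1. Move into calcium-free solution, lift the tip into the air for about a second, and return it. Although crossing the interface can create a vesicle, it can also rupture one.
2. If that fails, briefly touch the tip to an air bubble or a small bead of cured Sylgard in the bath.
3. Reapply calcium. Square, full-sized openings and a current that reverses promptly on washout confirm that you have an inside-out patch again.

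These maneuvers often cost the seal, so take a new pipette after two or three attempts. Treat any rescued recording as a new run with its own control response.

To prevent it, excise into a calcium-free bath with 1 to 5 mM EGTA, since calcium encourages resealing, and keep magnesium low if the experiment allows. Pull away briskly, keep the bath level steady, and clear bubbles from the lines. Position the outlets so that the tip stays submerged during solution changes. If vesicles remain frequent, try slightly larger tips. A brief calcium pulse immediately after excision will identify inaccessible patches before you spend time on them.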